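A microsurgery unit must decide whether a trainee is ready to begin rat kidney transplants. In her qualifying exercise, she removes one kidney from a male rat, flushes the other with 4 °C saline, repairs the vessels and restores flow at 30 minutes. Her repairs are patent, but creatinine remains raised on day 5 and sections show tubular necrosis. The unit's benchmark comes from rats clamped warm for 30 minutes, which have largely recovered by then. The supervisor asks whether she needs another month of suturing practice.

**Question 1. Do these results show poor technique?**

They do not. The benchmark seems generous because cooling and washing out blood sound protective. Yet half an hour of warm, blood-filled ischemia is mild, while a cold saline flush can raise the creatinine peak and prolong injury through day 5. One plausible reason is that unbuffered sodium chloride replaces blood just as sodium pumps fail, encouraging cells to swell. A skilled surgeon could get her results.

**Question 2. How should she be assessed?**

Change the fluid first, to a preservation solution such as histidine-tryptophan-ketoglutarate (HTK) at 4 °C. Warming saline to 15 °C is unlikely to help. Have her and an experienced surgeon each use both fluids under identical surgery. Include shams, clamp-only rats, and rats with vessel incision and repair but no flush, matching ischemia time across ischemic groups. To separate fluid from temperature, run both fluids at 15 °C too.

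Estimate the day 1 creatinine difference, d, and standard deviation, s, in a pilot. Use about 16(s/d)² + 1 rats per group, plus losses, for 80% power at two-sided α = 0.05. Measure creatinine and urea at baseline and on days 1, 3 and 5. Score necrosis on those postoperative days in separate cohorts, expecting the clearest separation on days 3 to 5.

**Question 3. What would justify more practice?**

First confirm that shams stay normal and clamp-only rats are recovering by day 3. If both surgeons do badly with saline and similarly better with HTK, the fluid is the likely explanation. If her rats do worse than the expert's with HTK or repair alone, more practice is reasonable. Do not require her to beat clamping alone, because HTK is not known to do that.

The evidence comes from male rats without actual transplantation, and other laboratories' findings are mixed, so the unit should let its own comparison decide.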